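The method I read today is for timing a second challenge to bacteria whose stress response is fully on. In Bacillus subtilis, CCCP, which drains energy directly, gets halfway there in roughly twenty minutes. Mycophenolic acid needs about three hours, probably because it works through nucleotide depletion. Reusing the first schedule challenges cells that have barely begun responding.

What I take from this is that a sluggish response, inspected at a brisk one's hour, appears not to exist.

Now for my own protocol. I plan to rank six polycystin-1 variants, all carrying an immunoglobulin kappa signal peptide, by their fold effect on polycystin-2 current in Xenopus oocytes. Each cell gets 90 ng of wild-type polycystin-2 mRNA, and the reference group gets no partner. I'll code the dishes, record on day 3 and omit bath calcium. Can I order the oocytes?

I took the interval from routine practice without asking whether this protein keeps up. If it lags, I'll record an absence that is really a delay. Ordinary channels stand where CCCP does, and polycystin-2 where mycophenolic acid does, with no shared mechanism implied. My reference would be background alone, making every fold change uninterpretable.

One difference matters: with that sustained bacterial response I could err late, whereas ageing oocytes may become leaky, so I need to verify any late current.

Polycystin-2 alone at 90 ng gives current on day 7, though none is detectable on days 3–5. Using the overactive F604P could turn my ranking upside down, since this form of polycystin-1 roughly doubles wild-type current but lowers the mutant's inward current. I'll order extra oocytes, keep 90 ng and move to day 7, adding same-age water controls and a 1:1 dominant-negative D643K group, which should lose the current.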